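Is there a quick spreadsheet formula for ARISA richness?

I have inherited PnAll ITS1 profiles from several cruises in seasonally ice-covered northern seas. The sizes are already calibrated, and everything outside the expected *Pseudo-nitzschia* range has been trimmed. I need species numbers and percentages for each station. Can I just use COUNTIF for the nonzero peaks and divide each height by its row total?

Best answer: The seasonal ice is what stands out. In such waters, PnAll commonly amplifies *Fragilariopsis oceanica*, whose 190 bp fragment survived your trimming. Your formulas would turn two real species into three and understate both percentages.

First tag each column as sequence-confirmed *Pseudo-nitzschia*, *F. oceanica* or unknown. Unknowns could come from other cold-water genera. Merge the *P. seriata* columns (150 and 151 bp), then apply COUNTIF and the row total to confirmed columns only. Show the other two categories separately as percentages of overall signal.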